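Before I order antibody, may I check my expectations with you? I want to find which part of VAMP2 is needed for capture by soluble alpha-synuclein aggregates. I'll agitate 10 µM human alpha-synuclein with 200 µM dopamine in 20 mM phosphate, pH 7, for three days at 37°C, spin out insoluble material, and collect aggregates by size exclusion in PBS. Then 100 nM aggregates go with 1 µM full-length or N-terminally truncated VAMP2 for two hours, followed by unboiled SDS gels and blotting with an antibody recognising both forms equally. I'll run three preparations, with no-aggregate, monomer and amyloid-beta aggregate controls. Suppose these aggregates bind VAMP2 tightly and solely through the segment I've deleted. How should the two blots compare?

Let me start with what the gel will see. Dopamine-induced alpha-synuclein aggregates generally withstand SDS, so VAMP2 that stays attached in an unboiled sample should run high with them, while the rest runs at its usual size. Your antibody sees both forms equally, so their signals can be compared directly.

I do wonder about the dopamine, since it oxidises over three days and can modify the protein. Could that create binding of its own? Size exclusion removes the free dopamine and small oxidation products before VAMP2 arrives, and both constructs meet the same aggregates. To spoil the comparison, whatever remains attached would have to capture VAMP2 outside the deleted segment, which your supposition excludes. It doesn't change the prediction for these aggregates.

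As for amounts, VAMP2 is in tenfold excess. One molecule captured per aggregate would remove only about a tenth of the free band, whereas several would deplete it clearly. The shifted material may therefore be easier to see, so keep the top of the gel when you transfer. The no-aggregate lanes give each construct's baseline, and the monomer and amyloid-beta lanes should resemble them if capture is specific.

So the full-length blot should show a high-molecular-weight VAMP2 band or smear with aggregates, and a correspondingly weaker free band. The truncated blot should show no shifted signal, and its free band, running slightly lower, should be equally strong with and without aggregates.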